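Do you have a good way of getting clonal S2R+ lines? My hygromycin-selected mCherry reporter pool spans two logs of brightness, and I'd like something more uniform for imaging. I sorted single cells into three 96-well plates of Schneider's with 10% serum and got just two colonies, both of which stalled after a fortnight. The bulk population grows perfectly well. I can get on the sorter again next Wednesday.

I'd sort onto feeder cells next Wednesday. S2R+ cells grow poorly alone because they depend on factors from their neighbours, which fits your healthy pool and stalled colonies.

The easiest feeders are your untransfected parental cells. Seed about 10,000 per well the day before, then sort one mCherry cell into each, without hygromycin. After 10 to 14 days, or sooner if crowded, add your usual selection dose to remove the feeders gradually. Check this week that it still kills the parentals. If you have an irradiator, irradiated feeders avoid the overgrowth problem, though you'll need to confirm they've stopped dividing.

I'd also run two plates with conditioned medium alone, which makes single colonies easier to verify. Start a flask now, collect the medium after two or three days while the cells are dense but healthy, spin and filter it at 0.22 µm, and mix it equally with fresh Schneider's, bringing the serum to 15 to 20%.

Sort log-phase cells with a 100 µm nozzle at low pressure, using singlet and viability gates. Choose a narrow band of moderate brightness, since the brightest cells carry many copies and may grow poorly. Fill the outer wells with sterile water and keep the plates in a humid box at 25°C, because evaporation alone can stall colonies. Expect them in two to four weeks, and expand through 48- and 24-well plates only when dense. Your two stalled colonies might also revive with conditioned medium.

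While you're there, bulk sort 100,000 or more cells from the same gate into one small well. That may be uniform enough for imaging within a couple of weeks, and it's your fallback if cloning fails. Freeze vials early and keep several clones, because even clonal lines can broaden with passage.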